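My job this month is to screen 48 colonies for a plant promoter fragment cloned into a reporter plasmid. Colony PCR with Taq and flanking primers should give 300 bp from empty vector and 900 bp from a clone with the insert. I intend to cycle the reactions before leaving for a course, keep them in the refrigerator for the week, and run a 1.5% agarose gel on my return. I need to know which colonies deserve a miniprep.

A hurried size call on stored Taq product can be wrong by about one base, so I should work out whether that error could matter to me. The enzyme remains active after cycling. In the Y43CS Y-STR kit, it produces a slightly longer peak even under refrigeration, and a few days at room temperature are enough for that peak to take the place of susceptible alleles. I can imagine other Taq reactions doing likewise.

If I were sizing to the nucleotide, I would therefore freeze the products at −20°C at once, or add EDTA to about 3 mM or three volumes of formamide. I would want fresh and stored aliquots to agree before settling for the fridge.

But my readout is an agarose gel, and my two outcomes are 600 bp apart. The gel cannot separate 300 from 301, or 900 from 901. Even if every molecule gained a base, I would pick the same colonies. The ordinary procedure will do.

1. I will patch each colony onto a numbered selective plate as I pick it, and ask a labmate to refrigerate the plate once it has grown.
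2. I will include an empty-vector control to mark the small band and a no-template control to reveal contamination.
3. After cycling, I will check that the caps are tight and put the tubes at 4°C.
4. When I get back, I will add loading dye and run the products beside a 100 bp ladder.
5. I will score bands near 900 bp as candidate clones and bands near 300 bp as empty vector, leaving blank lanes unscored.
6. I will grow three candidates for minipreps and confirm them by sequencing.

The reactions can spend the week in the refrigerator untreated, as planned.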